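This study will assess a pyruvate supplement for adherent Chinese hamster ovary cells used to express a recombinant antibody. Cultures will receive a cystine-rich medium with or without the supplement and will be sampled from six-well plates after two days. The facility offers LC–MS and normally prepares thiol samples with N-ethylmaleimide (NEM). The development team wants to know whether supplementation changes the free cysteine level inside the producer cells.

Cysteine signals from capped extracts arise partly in the tube. As NEM removes free thiol, the reversible pyruvate adduct 2MTDC dissociates and supplies more, potentially masking the entire treatment effect. Our primary endpoints will therefore be 1DC and 3GC in uncapped extracts. Living cells form these thioethers irreversibly from free cysteine and triose phosphates.

**Samples.** Replicate wells will be allocated to cell volume measurement, extraction in 80% methanol, or extraction in 80% methanol with 0.5 mM NEM and 2 mM ammonium formate (pH 7). The last group will provide total available cysteine. Cells will be washed twice with ice-cold saline on ice and scraped into 500 µL. Following centrifugation (five minutes, 4°C, 17,000 × g), 350 µL will be vacuum-dried, reconstituted with 40 µL of 80% methanol per µL of cell volume, vortexed and spun again.

**Standards.** Dihydroxyacetone phosphate and glyceraldehyde-3-phosphate, each at 1 mM, will react individually with 2.5 mM labelled cysteine for 60 minutes at 37°C. Ten volumes of the NEM extractant will end the reactions. Spiking will be uniform, with 2MTDC assayed in unspiked aliquots to avoid NEM carryover.

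**Analysis.** HILIC–MS will track both conjugates ([M+H]⁺ 194.0482), Cys–NEM ([M+H]⁺ 247.0747) and 2MTDC ([M−H]⁻ 190.0180). Assignments will require agreement with standards in retention and fragmentation, given the isomer carboxyethylcysteine. Fold change will equal the mean conjugate-to-standard ratio with supplement divided by that without. We will conclude sequestration if both conjugates decrease, 2MTDC increases and Cys–NEM does not decrease.

**Validity.** Existing support is indirect and comes from cancer lines with high cystine uptake. We will first confirm that the hamster cells' conjugates increase over 50–800 µM cystine and decline under 0.5 µM erastin. Any shift in triose phosphates, or in export judged from spent medium, will mark the comparison as confounded. We will make no claims about absolute concentrations or rapid changes.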